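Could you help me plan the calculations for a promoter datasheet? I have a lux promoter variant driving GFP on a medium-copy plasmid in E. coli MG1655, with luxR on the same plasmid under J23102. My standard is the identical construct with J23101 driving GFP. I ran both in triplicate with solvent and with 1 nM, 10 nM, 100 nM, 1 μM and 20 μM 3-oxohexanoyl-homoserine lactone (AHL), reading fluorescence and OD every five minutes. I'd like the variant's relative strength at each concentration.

Use your solvent-only J23101 wells as the standard for the entire plate. Your layout invites dividing each test well by its equally dosed partner, but LuxR plus AHL can repress J23101. Near 20 μM, that could overstate your variant four- or fivefold. Smaller errors are possible from 10 nM to 1 μM, so the curve would also bend.

1. Keep your constructs, checking that the ribosome binding site and promoter–reporter junction really match. Having luxR in both is useful, because the cassette's burden can roughly halve output from a medium-copy plasmid.

2. Remove background from fluorescence F and from OD. For each well, take the mean of S = (dF/dt)/OD during exponential growth.

3. Compute Relative Promoter Units as RPU = S(variant at each dose)/S(J23101 with solvent). The denominator stays the same for all six conditions.

4. Use the dosed J23101 wells only to find the repressed fraction, r = 1 − S(with AHL)/S(with solvent). Paired normalization would have multiplied your answer by 1/(1 − r).

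5. Run a follow-up plate with J23101 and PlacIQ reporters, each with and without LuxR and with and without AHL. A J23101 drop that needs both components, with PlacIQ unchanged, indicates specific repression. If both promoters fall, suspect a global effect. Normal growth curves exclude neither repression nor burden.

6. Put a J23102 reporter through the same check. That promoter can also be repressed, usually less strongly, so your LuxR supply might fall as AHL rises.

7. State on the datasheet that the reference expressed LuxR and received no AHL.

The evidence behind this precaution is slim, and the mechanism is unknown. Your host, copy number and LuxR level may give a different effect size, so rely on your own measurements and do not use my rough figures as corrections.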